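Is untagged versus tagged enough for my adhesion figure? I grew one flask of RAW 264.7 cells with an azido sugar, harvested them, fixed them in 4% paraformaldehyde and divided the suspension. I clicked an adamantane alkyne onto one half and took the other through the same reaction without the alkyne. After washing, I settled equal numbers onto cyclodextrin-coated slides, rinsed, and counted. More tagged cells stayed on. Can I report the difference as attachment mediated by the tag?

Yes, that comparison suits your experiment.

It becomes misleading when living macrophages are exposed to adamantane. Two days in 400 µM Ac4ManNAda, for instance, activates RAW 264.7 cells with no cyclodextrin around. CD11b goes up, CD86 and F-actin approach the levels lipopolysaccharide induces, and the cells grip even ordinary dishes more firmly. Tagged minus untagged then mixes a change in cell behavior with host-guest binding, and you need free-tag, sugar-only and plain-surface controls to sort them out.

Your cells were fixed before they ever met adamantane. They could no longer make more integrin or rebuild their actin in response to it. Whatever the azido sugar did during culture is shared by both halves, because they came from the same flask. An activation panel would add nothing here.

For each slide, divide the cells remaining by the cells applied. Subtract the mock-reacted fraction from the tagged fraction, keeping settling time and rinsing identical. Repeat with independent flasks, and report the mean difference and its confidence interval as tag-mediated attachment of fixed cells.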